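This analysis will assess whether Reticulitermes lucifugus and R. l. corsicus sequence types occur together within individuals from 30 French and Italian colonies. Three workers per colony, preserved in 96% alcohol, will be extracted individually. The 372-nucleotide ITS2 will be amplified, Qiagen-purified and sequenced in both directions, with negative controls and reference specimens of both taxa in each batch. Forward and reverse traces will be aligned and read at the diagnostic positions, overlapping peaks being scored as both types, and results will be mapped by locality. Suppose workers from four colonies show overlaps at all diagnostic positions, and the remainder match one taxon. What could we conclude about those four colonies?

We would conclude that those four colonies contain individual workers carrying both ITS2 sequence types. Each extract comes from one termite, so the overlaps cannot arise from pooling different nestmates. Sequencing noise would not place the expected second base at every diagnostic position on both strands.

Could contamination produce the same traces? Stray DNA would have to compete with a whole worker's multicopy ribosomal DNA and affect those particular colonies while sparing the rest. With clean negative controls and single peaks in the references, that is too unlikely to alter the reading, especially where nestmates agree.

Because ITS2 is nuclear and inherited from both parents, the pattern is consistent with interbreeding between the taxa. It does not identify first-generation hybrids, since both variants can persist in ribosomal repeats for many generations. We will therefore map the four as colonies with both types within individuals. A concentration where the two ranges meet would favour hybridization over retained ancestral variation as the origin.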